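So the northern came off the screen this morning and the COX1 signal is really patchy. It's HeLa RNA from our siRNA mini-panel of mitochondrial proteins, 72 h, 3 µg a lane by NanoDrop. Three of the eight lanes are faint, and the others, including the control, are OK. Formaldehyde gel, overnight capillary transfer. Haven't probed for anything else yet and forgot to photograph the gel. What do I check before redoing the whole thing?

Check how much RNA is on the membrane, because uneven loading or transfer is the likeliest explanation and you can still test both. Keep the blot damp and reprobe for 18S rRNA. It runs close to COX1, so save your scan, strip first and confirm that the signal has gone. On nylon, near-boiling 0.1% SDS usually works. For a quicker look, stain with 0.02% methylene blue in 0.3 M sodium acetate, pH 5.2, for five minutes and rinse in water, although background can be higher after hybridisation.

If the rRNA is weak but sharp in those three lanes, they were probably underloaded. NanoDrop also counts DNA, free nucleotides and residual phenol, so look at the saved spectra and remeasure with an RNA dye assay such as Qubit. Modest differences can simply be normalised to 18S.

If the faint lanes are neighbours, or the weak areas cut across lanes or through bands, suspect a bubble or poor contact during transfer. The rRNA will have the same gaps. If it is even beneath a blotchy COX1 signal, rehybridise with enough buffer to cover the membrane freely.

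If the rRNA is smeared or 28S is weaker than 18S, suspect degradation. Run about 500 ng of each leftover sample on a gel or use a TapeStation. Intact stocks only need a new blot, while degraded ones need fresh RNA.

If the rRNA is even and intact and the COX1 loss follows the lanes cleanly, you may have three hits, which is plausible for this panel at 72 hours. See whether they target mtDNA maintenance, transcription or RNA stability factors. Probe for COX2 or ND1 and 12S to distinguish a selective effect from a general one, then confirm with a second siRNA and check mtDNA copy number if everything is down.

Should you need to rerun it, 3 µg is plenty. Roll out the bubbles, stop the towels touching the wick, and photograph the stained membrane before probing.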